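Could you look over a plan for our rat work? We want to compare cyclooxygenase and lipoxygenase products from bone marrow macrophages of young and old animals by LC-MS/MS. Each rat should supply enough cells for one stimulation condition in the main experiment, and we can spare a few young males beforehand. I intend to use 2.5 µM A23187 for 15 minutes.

Expect that pulse to understate their output. Mouse marrow macrophages yield substantially more with 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours, whether through sustained activation, longer accumulation or a suboptimal ionophore dose. Findings vary among laboratories, and yours are rat cells, so test first. Give cells from at least three spare males each stimulus for both 15 minutes and 3 hours, with vehicles and cell-free blanks. Choose conditioned medium unless ionophore's best target yield above blank is at least as high and its cells remain viable.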